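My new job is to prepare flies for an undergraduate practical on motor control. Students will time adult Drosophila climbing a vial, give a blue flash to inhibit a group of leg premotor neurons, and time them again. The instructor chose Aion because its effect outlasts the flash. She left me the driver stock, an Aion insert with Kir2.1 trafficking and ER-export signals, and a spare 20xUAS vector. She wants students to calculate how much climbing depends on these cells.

A quick before-and-after calculation could give the class too small an answer, because the flies might climb badly before the flash. Strong expression of Aion with these signals can do that. Twenty UAS copies would be my starting point for KCR1, which has validated lines, but this insert goes into 5xUAS pUAST-attB.

That level is enough in larval nociceptive interneurons. I have no such assurance for adult climbing, so I need a rehearsal.

I will time retinal-fed experimental flies under infrared illumination, next to driver-only and effector-only flies. If they lag, my first suspect is the classroom's windows and screens, since a slow channel integrates dim light over minutes. I will shield the vials, give 595 nm closing light, and time them again. Continued lagging means I must reduce expression.

Next I will try about 5 seconds of 460 nm light at 8 mW/cm², compare inhibition with GtACR1 under this driver, and confirm recovery after closing. The students get the lowest-expressing line that passes all these checks.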